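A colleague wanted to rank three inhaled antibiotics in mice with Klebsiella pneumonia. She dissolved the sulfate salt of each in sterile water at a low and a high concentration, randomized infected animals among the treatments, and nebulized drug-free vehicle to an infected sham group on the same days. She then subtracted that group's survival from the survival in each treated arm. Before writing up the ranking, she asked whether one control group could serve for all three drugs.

It can, and her analysis is appropriate. A shared control becomes a concern when some candidates need DMSO and the soluble ones are moved into it for uniformity. Inhaled DMSO may alter a drug's benefit differently at different doses, and subtracting a solvent-only sham leaves that distortion in place. Such a panel calls for water for the soluble drugs, a sham for each vehicle, and extra arms that give a soluble drug in DMSO.

Here, all three salts were dissolved in water at both concentrations. No animal inhaled an organic solvent, and the concurrent sham matches every treated arm. Adding DMSO arms would spend mice on a formulation that she has no reason to use.

She should go ahead with treated survival minus sham survival for each drug and dose, and attach confidence intervals. She can compare the drugs directly in her usual survival model, with terms for drug and dose. Where the difference between two drugs is too uncertain to order them, the ranking should say so.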